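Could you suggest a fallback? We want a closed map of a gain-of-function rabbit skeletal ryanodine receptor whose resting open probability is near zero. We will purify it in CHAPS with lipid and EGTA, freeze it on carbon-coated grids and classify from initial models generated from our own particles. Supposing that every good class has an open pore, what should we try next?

Many people would blame bias from a borrowed open reference, but your models will come from your own data. I would look instead at the ingredient that stays plentiful from extraction to freezing, because minor chemistry becomes significant when there is enough of it. Tissue microscopists face this with iohexol, which makes specimens transparent but, by an unknown mechanism, dims certain dyes more as its concentration rises.

Your constant companion is CHAPS. It probably nudges this receptor towards opening, and a weakened closed state may give way. You could then mistake the preparation's effect for a permanently open channel.

Treat CHAPS with lipid as a possible activator, even if wild type stays closed in it. Record both channels with 2 mM ATP at 40 nM free calcium, where much greater mutant activity would fit this explanation. Next, make pilot grids with calcium-free calmodulin. It may give you about a fifth closed, though the evidence comes from a single mutant. Assign states by gate radius and inner helices, and read the fractions against wild type with the same calmodulin, detergent, buffer, support and processing.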